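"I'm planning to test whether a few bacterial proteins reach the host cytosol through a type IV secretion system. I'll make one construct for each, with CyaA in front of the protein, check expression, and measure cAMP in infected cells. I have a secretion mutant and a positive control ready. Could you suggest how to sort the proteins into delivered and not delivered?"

The cAMP signal from a real effector can depend on which end carries CyaA, and even related effectors can favor opposite ends. One construct per protein could therefore miss a substrate. Build both CyaA–candidate and candidate–CyaA in the same backbone, confirm expression, and assay each in wild type and your mutant. Set background with uninfected cells and CyaA alone. Treat a lone negative orientation as inconclusive, however good its blot looks. Count a protein as delivered when either fusion exceeds background and its signal clearly falls in the mutant.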